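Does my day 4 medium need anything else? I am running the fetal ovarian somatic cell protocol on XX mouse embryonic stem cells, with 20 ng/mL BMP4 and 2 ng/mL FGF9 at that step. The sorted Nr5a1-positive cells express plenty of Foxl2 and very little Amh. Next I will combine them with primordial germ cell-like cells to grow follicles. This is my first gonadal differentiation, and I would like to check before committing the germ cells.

Your medium is fine, so continue as planned. High Foxl2 with little Amh is a problem when someone wants Sertoli-like cells, because this protocol gives an ovarian fate even in XY lines. In that case, they add 20 μM IWR1 on day 4 to inhibit WNT, while retaining the same BMP4 and FGF9. You are growing follicles from XX cells, so the ovarian fate is exactly what you need, and your markers fit fetal granulosa precursors. Inhibiting WNT would work against that goal. Sort and reaggregate on the usual schedule.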